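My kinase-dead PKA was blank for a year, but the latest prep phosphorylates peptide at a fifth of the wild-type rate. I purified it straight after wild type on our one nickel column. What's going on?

Wild-type carryover from the nickel column is the best bet. Imidazole elution leaves some protein behind, which can emerge in the next prep, especially noticeably if the mutant yield is low. In order of likelihood, I'd consider these causes:

1. Wild type came from the column, tubing or a reused concentrator. Make a new prep on fresh resin in a disposable column. Repurifying this batch on nickel won't help, because both proteins carry the tag.
2. The culture, plasmid or tubes were mixed up. Sequence the plasmid from that culture if you can, and restart from a single colony freshly transformed with verified DNA.
3. The assay background has risen. If so, a no-enzyme well will be high too, and you should replace the ATP and peptide.

First, assay the new prep beside an old mutant aliquot and a no-enzyme blank. If only the new prep is active, and about 1 µM PKI peptide abolishes the signal, it contains active PKA. Intact mass should reveal wild type at this level, allowing for its multiple phosphorylations.

If you must share the column, strip it with 50 mM EDTA, clean with 0.5 M NaOH and recharge with nickel, rinsing between steps and checking the resin's limits. From then on, purify the mutant first and clean after every wild-type run.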